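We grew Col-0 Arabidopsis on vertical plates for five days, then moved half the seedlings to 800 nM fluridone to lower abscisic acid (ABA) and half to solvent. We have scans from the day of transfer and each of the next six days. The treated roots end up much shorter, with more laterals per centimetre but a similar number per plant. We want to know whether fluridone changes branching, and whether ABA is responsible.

Start from how each root was built. A stretch of length L₀ existed at transfer, and the rest grew on the drug. The total lateral count is therefore N = N_old + N_new, and its difference from controls is

ΔN = ΔN_old + ΔN_new.

Fluridone makes the first term positive, apparently through a temporary rise in auxin, and the second negative. Similar totals can thus conceal two real effects. Counting only new growth discards the positive term. Dividing N by root length adds reduced elongation to the mixture, yet blaming the higher density entirely on shortness overlooks the extra laterals. Each term needs its own measurement.

1. Measure L₀ on the transfer scan and locate that distance from the root–shoot junction on later scans. On future plates, mark each tip at transfer.
2. Count emerged laterals above and below this boundary at day three or four. Compare each zone with its solvent counterpart, reporting counts and lengths. An excess above the boundary involves no denominator, so it cannot be a length artefact.
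3. Follow both counts through the daily scans, because day six blends early auxin excess with later carotenoid deficiency. Confirm the timing on your plates. Stage primordia if you need to distinguish extra initiation from faster emergence.
4. For overall density, divide emerged laterals by the distance from the junction to the youngest emerged lateral, which excludes the bare tip.
5. Add ABA back and treat ABA mutants with fluridone, scoring by zone. Expect the response to persist, which would argue against ABA as the main cause.
6. Measure auxin within the first day in roots alone, since shoots are not expected to show the rise.
7. Check specificity with a second phytoene desaturase inhibitor, which should reproduce the pattern, or a resistant enzyme variant, which should suppress it.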